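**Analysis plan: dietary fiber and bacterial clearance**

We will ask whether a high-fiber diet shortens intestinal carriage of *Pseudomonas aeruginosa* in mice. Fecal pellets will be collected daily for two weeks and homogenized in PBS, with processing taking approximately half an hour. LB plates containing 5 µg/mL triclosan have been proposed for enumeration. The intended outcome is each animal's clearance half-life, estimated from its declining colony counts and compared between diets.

Replace the proposed plates with triclosan-free Vogel–Bonner minimal agar before collecting data. Cells held in PBS can stay viable yet fail to grow on LB-triclosan. Because this loss differs among strains and appears density-dependent, it could distort the slope as loads decline, and a constant adjustment would not repair it.

Supporting evidence is limited, so first verify that our PBS-handled strain counts equally on minimal agar and plain LB. Then regress ln(CFU/g) on day for each mouse, calculate half-life as −ln(2) ÷ slope, and compare diets.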